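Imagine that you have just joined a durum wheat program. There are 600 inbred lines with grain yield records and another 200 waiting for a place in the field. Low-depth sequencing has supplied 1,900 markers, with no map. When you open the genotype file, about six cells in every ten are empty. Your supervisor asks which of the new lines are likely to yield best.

Most of us would first mask some known genotypes, impute them, see a median R² around zero, and retreat to marker means. But your supervisor asked about yield. A yield model combines relationship information over the whole marker set, where faint signals may accumulate, and mean filling shrinks everyone toward the center. Heavy missingness tends to produce both the ugliest recovery scores and the largest benefit from multivariate imputation.

So hold on to markers up to about 70% empty and combine all 800 lines, with yields withheld. Insert means as starting values. Moving from the fullest marker to the emptiest, regress its observed calls on the other markers with a 100-tree random forest, and refill its gaps, keeping decimals. Repeat for up to ten passes. If sum((new − old)²)/sum(new²) rises, stop and use the previous pass.

Now judge that matrix against plain means by cross-validated yield prediction, with the same repeated folds for both, and look within subpopulations too. Sometimes the gain is worthwhile and sometimes there is none. The masking score cannot tell you which.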